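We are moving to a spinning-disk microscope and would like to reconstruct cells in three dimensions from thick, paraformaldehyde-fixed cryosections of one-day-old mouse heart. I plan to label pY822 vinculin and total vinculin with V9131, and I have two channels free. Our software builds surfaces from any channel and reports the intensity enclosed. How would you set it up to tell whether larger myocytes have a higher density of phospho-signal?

Build your surfaces around entire myocytes. Use the spare channels for alpha-actinin and a membrane outline such as wheat germ agglutinin, and keep cells that lie completely within the stack. Surfaces made from V9131 would enclose adhesions, while pY822 in newborn heart is found mostly in puncta through the cytoplasm. Adding a third dimension does not change that, and you would be relating cell size to a small, unrepresentative share of the signal.

Stain one-day-old homozygous Y822F hearts in parallel. They lack the puncta, which makes them the right reference for nonspecific staining. Add single-stain and no-primary sections, and image everything at matching settings and depths.

Set the phospho threshold from your negative controls. Inspect a few thin slabs, channel by channel and merged, to see that your surfaces take in both cytoplasm and junctions. Disable any rule that rejects spots for being far from V9131 staining.

For each cell, divide the summed above-threshold pY822 by cell volume, and plot that density against cell size separately for each pup.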